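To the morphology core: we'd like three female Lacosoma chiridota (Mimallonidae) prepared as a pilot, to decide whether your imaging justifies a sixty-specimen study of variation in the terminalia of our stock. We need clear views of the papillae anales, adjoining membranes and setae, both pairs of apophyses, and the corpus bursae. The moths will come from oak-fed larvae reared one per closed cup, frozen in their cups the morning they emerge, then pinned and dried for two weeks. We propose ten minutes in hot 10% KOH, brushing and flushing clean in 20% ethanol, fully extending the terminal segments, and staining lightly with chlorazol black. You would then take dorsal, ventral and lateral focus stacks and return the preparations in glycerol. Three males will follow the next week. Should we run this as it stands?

My first concern is that these females will be unmated and newly emerged. The corpus bursae will never have held a spermatophore, so it may be small and collapsed, but it will be present, and chlorazol black is well suited to showing thin membrane. For a study of variation, uniform virginity actually removes a source of noise. Could the cuticle be too soft? The apophyses and setae are formed before emergence, so I expect them to survive, even if somewhat pale.

The abdomens will probably be full of eggs, which makes me wonder whether ten minutes in KOH is enough. It is an ordinary treatment for a moth of this size, though, and remaining eggs can be removed during cleaning. Lengthening it in advance would risk overclearing the membranes I want to see. Freezing and two weeks of drying don't trouble me, since all the requested structures are cuticular and dried moths are the usual starting material.

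Might cleaning remove something of interest? Brushing takes off loose scales and debris, whereas the setae of the papillae anales generally withstand routine handling. These females will also have had essentially no opportunity to wear or soil them by laying. Full extension changes the resting posture, but the request is to see the membranes and both pairs of apophyses, and extension is what exposes them. Three views of an unflattened preparation suit that purpose, and glycerol allows it to be repositioned later.

Three specimens cannot describe variation in the stock, but they only have to show whether the images are good enough to justify sixty. Any shortcomings in clearing or staining are what the pilot is there to reveal, and nothing in it depends on the males. I am confident this is a fair test of the imaging, and I would run it as it stands.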